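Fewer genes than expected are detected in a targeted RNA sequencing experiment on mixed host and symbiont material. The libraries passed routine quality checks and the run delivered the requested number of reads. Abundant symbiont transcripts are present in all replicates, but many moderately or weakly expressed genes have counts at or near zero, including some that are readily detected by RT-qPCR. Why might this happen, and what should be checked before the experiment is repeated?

My best bet is low library complexity: too few symbiont molecules entered the capture, and PCR then copied those that did. Abundant transcripts survive this bottleneck while rarer ones drop out, and yields and traces still look normal.

Check duplication among symbiont reads, with UMIs if available, and plot genes detected against subsampled depth. An early plateau, with different genes missing in each replicate, supports a bottleneck. The fix is new libraries from more RNA, fewer PCR cycles and more of each library in the hybridization.

Next is too few useful reads. When a eukaryotic symbiont is captured from total RNA, rRNA can carry through and crowd out weaker transcripts, especially if the symbiont is scarce. This varies between systems, so align to both genomes and tally host, rRNA and symbiont coding reads, keeping multimappers so that repeated rRNA loci show up. If the detection curve is still rising, deeper sequencing will help. High rRNA calls for poly(A) selection before capture, or depletion for a bacterial symbiont, while high host mRNA calls for checking blockers and wash temperatures, or a second capture.

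If the same genes are missing everywhere, confirm that they are in the bait design and annotation, and inspect them in a genome browser. Reads present but uncounted suggest wrong strand settings or discarded multimappers. Also run the qPCR without reverse transcriptase to exclude DNA.

Before repeating everything, pilot two or three samples at the original and a fourfold higher input, scoring the qPCR genes. If the symbiont is still too scarce, enrich its cells or dissect colonized tissue before extraction.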